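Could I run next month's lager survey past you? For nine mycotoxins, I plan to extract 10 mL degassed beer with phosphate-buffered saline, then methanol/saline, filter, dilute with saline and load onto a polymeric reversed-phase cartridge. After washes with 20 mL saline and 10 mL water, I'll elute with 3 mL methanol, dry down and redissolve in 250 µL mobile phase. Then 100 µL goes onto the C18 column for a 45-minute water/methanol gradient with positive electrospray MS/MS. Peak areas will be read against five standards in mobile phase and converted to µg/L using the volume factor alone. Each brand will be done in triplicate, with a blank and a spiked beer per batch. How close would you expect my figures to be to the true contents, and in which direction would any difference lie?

I'd start with what actually reaches the source. Taking 10 mL down to 250 µL is a fortyfold concentration, so each 100 µL injection carries the retained material from up to 4 mL of beer. The washes should remove most sugars and salt, but a polymeric reversed-phase cartridge also holds hop bitter acids, polyphenols, peptides and coloured malt products, and methanol will elute many of them with the toxins.

My main worry is that these compete for charge and droplet surface during electrospray, whereas the standards in mobile phase face no such competition. Could the long gradient rescue things? It will spread the background out, but with this much beer on the column I doubt that all nine toxins will find clean windows. MS/MS selectivity doesn't help, because suppression happens before mass selection. Only a loss below roughly 10–20% would be comfortably ignorable, and I'd expect considerably more for several analytes. Enhancement is possible for the odd compound, but less likely.

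Then I think about physical recovery. A polar toxin such as deoxynivalenol could break through if too much methanol remains at loading, and hydrophobic ones may redissolve incompletely. These losses are probably smaller, but they also push the figures down, and the volume factor assumes complete recovery. Triplicates will share the bias, and the spiked beer will reveal it without correcting it under your planned calculation.

So I expect your figures to be too low, roughly by tens of percent and possibly severalfold for the worst-affected toxins, with differences between brands and some false non-detects. I'd add carbon-13-labelled internal standards before extraction, or calibrate with spiked beer taken through the whole procedure, using standard additions where brands differ. Before the survey, I'd compare beer spiked before extraction, extract spiked afterwards and solvent standards, which will measure recovery and suppression separately for each toxin.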